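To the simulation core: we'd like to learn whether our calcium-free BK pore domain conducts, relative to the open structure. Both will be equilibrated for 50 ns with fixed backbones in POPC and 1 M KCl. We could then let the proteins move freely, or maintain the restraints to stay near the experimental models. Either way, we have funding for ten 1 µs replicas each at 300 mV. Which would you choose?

Too few crossings is the usual fear, but ten microseconds at that voltage and salt is ample for recognizing an open pore.

Your options differ in whether the structure can respond to its surroundings. Enforcing fidelity to a starting model also removes any behaviour that requires leaving it, even slightly. BK's inner helices need only a small inward shift to dewet the cavity. Deny them that and the calcium-free pore carries an open-sized current, concealing its ability to shut.

We would let the proteins move, because continued restraints can make a closed channel appear open. After your equilibration, we'll remove all protein position restraints and insert at least 200 ns without voltage, prolonging it until cavity water and inter-helix distances flatten. To address your concern about drift, we'll check that compaction is limited, repeats between runs, spares the open control and keeps the tetramer whole. Production will remain unrestrained, and we'll report the relaxed pore as non-conducting if its hydration and current are both much lower than the control's.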